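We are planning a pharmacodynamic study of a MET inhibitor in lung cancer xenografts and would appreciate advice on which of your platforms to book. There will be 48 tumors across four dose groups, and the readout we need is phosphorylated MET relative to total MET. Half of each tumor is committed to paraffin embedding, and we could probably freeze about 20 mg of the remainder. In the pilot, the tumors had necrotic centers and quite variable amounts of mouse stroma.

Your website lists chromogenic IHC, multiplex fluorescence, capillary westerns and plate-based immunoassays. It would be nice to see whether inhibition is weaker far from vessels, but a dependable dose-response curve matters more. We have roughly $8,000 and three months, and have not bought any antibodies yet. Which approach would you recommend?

I would book the plate-based immunoassay and measure phospho-MET (Tyr1234/1235) and total MET in lysates of the frozen tissue. It has the range and precision for a dose-response curve, and 48 tumors in duplicate fit on two plates per analyte with controls. Choose a validated kit that is selective for human MET, so that mouse stroma largely drops out of the ratio.

Collection will matter most, because phospho-MET decays within minutes. Harvest at a fixed interval after the last dose, cut the 20 mg from the viable rim, and snap-freeze it immediately. Homogenize in about 200 to 300 µL of cold kit lysis buffer with protease and phosphatase inhibitors, including vanadate. That should give roughly 1 mg of protein, enough for repeats. First run a dilution series of vehicle and high-dose lysates to find the linear range, then spread the dose groups across plates with a pooled control on each. Report total MET separately too, since treatment can change it, and save plasma to relate inhibition to exposure.

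Capillary westerns are the fallback if the kit performs poorly or viable tissue is scarce, as they need very little lysate and confirm the protein's size. Chromogenic IHC shows distribution cheaply but is too nonlinear for a dependable ratio.

Multiplex fluorescence is the right tool for the vessel question. Fix the other halves immediately as 3 to 4 mm slices for about 24 hours in formalin. Once you have the curve, stain three or four tumors each from the vehicle and a partially inhibiting dose for phospho-MET, total MET and mouse CD31, as a gradient should be clearest at partial inhibition.

Pending quotes, I would allow about $5,000 for the immunoassays, $2,000 for imaging and $1,000 for repeats. Validate in the first month, run the study samples in the second, and buy imaging antibodies only when the curve looks secure.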